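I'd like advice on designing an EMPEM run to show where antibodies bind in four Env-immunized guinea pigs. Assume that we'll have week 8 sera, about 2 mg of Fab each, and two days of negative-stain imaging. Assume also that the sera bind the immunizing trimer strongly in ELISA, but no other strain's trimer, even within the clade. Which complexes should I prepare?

With any antibody mixture, the choice of antigen can limit what you see, since the prevailing specificities probably obscure lesser ones. For Env, that ordinarily argues for combining maps from the matched trimer and a relative, on which overlooked gp41 responses can emerge.

That benefit depends on antibodies recognizing the relative. Your sera don't cross-react, so you would spend microscope time on essentially bare trimers.

Prepare one complex per animal with the immunizing trimer. Mix 15 µg with 0.5–1 mg Fab, leave it overnight, and purify by size exclusion. Spread your two days evenly over the four samples, and report the epitopes detected on that trimer.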